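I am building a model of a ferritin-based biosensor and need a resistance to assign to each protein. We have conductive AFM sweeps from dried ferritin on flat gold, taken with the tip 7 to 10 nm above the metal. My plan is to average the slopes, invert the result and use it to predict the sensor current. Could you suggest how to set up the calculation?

First establish that those slopes belong to ferritin, or you may be modelling tip-to-gold leakage, which can extend to about 20 nm. Labs get conflicting limits, some far lower, so determine yours.

Measure insulating and conducting particles, such as vaterite and gold, over a range of heights under your exact conditions. Graph dI/dV at zero bias against the measured gap, and keep only ferritin points above where the insulator becomes undetectable while the conductor stays strong. If none survive, leave the resistance unknown. Any survivors show conduction only qualitatively, since contacts also contribute.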